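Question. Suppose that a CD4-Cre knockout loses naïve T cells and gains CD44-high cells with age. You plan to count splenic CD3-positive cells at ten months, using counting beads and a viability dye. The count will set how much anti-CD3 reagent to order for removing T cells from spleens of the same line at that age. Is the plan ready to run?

Model answer. One population is growing while its neighbour shrinks, after a genetic change that misses a few cells. When such a change is a handicap, the missed cells can multiply into the vacancy. These CD44-high cells may therefore be largely undeleted, and counting them as mutants would understate mutant loss and falsely suggest memory differentiation.

That error, however, requires a claim about genotype, and this count only sizes a reagent order. A CD3-positive cell takes up reagent and needs removing whether or not it has lost the floxed gene. Any outgrowth belongs in the total, and matching the line and age ensures that it is represented.

The plan is ready. Gate on live CD3-positive singlets, convert to cells per spleen with the beads, and order for that number.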